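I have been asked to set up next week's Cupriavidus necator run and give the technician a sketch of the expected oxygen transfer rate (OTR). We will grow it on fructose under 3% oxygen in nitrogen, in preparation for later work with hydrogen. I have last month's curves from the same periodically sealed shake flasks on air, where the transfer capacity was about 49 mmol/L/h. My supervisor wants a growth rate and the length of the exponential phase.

Scaling by 3/21 gives me a ceiling near 7 mmol/L/h, perhaps slightly less. I cannot simply shrink the old curve, though, because its sharp corner will probably become a shoulder several hours wide. With so little oxygen overhead, rising respiration eats into the driving force for transfer. I will draw a gradual approach.

Above all, I must fit only the stretch where ln(OTR) is straight against time, and end the exponential phase where that stretch ends. Going on to the plateau would overstate its length and understate the rate.

I will estimate fractional loss per closure from OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume), then check the sensor trace for dips and longer drift, even if that number is small.

I also need three fills, expecting the largest to bend first and finish lowest, plus extra ammonium in one flask to test for shortage. Those checks matter because I am extrapolating from one other organism, and oxygen affinity might also cause rounding.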